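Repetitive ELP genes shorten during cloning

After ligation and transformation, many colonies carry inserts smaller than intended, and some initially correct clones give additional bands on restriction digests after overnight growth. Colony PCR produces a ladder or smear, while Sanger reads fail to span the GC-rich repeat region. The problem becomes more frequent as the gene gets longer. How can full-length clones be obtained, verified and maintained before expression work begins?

The likeliest cause is deletion between repeats in E. coli, after which shorter plasmids take over. Use a strain meant for repeats, such as NEB Stable or Stbl3, at 30 °C. Pick small colonies, harvest before saturation and avoid serial passage. Leaky expression also favours deletions, so clone without T7 polymerase in a low-copy, tightly repressed vector. If clones are short from the outset, gel-purify the full-length insert, as small fragments ligate preferentially.

Drop colony PCR, because repeats produce ladders even from correct clones. Instead, digest minipreps from 8 to 12 colonies with enzymes flanking the insert. Extra bands that persist after complete digestion and increase on regrowth indicate deletion. Confirm both junctions by Sanger sequencing and the whole insert by long-read plasmid sequencing, checking the read-length distribution, since a consensus can hide a shortened minority.

Keep verified DNA as the master stock, and freeze glycerol stocks from the same culture you checked. Retransform mixed preparations at low DNA input to recover a clean clone. For expression, transform freshly, digest plasmid from the culture and confirm the protein by intact mass.

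If deletions persist, order a codon-scrambled gene, which encodes the same protein with far less DNA repetition. Build longer versions by recursive directional ligation, keeping each verified intermediate so that a failure costs only one round.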